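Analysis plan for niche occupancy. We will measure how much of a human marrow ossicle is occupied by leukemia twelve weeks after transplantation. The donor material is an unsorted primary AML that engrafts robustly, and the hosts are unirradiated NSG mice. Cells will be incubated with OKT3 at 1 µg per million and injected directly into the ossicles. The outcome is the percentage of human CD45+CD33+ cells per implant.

Delivery route was reviewed because T cells can escape OKT3 and cause graft-versus-host disease when poorly engrafting AML is placed in the ossicles or bones of unirradiated NSGS mice. This study pairs a strong engrafter with NSG hosts, a combination in which local delivery produces no full T-cell expansion. Findings vary among labs, so CD3 will be included in the harvest stain as confirmation. We will inject the ossicles as planned and report myeloid percentages, averaging implants within each mouse.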